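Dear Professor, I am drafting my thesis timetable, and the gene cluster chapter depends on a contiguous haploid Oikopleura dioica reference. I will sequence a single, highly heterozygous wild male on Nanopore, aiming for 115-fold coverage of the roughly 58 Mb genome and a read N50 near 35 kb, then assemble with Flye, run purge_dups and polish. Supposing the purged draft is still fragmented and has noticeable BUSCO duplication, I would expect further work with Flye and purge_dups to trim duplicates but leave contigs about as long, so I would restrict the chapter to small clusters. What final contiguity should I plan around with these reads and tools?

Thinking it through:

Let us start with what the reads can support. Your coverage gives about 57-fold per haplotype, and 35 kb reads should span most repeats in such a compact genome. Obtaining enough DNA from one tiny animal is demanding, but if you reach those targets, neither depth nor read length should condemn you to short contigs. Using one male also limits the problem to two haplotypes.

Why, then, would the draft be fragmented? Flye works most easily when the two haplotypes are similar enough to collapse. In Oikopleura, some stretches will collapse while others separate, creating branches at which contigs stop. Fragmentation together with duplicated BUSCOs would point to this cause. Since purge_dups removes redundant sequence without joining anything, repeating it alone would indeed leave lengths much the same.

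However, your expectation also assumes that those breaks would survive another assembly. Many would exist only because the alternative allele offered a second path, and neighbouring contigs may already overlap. Could we simply join the purged contigs? Purging trims such overlaps, and scaffolding would leave gaps. The connecting sequence is in the reads, but giving Flye the same reads would recreate the same forks. We need to change its input.

Map the reads to the primary contigs and flagged haplotigs together. Discard those assigned to haplotigs, retain the rest, including unmapped reads, and assemble from scratch. Divergent regions should then offer mostly one path, still at about 57-fold coverage. Repeat until no haplotigs are flagged, resetting the purging cutoffs each time because half depth no longer implies redundancy.

Each round could also remove true paralogues, which matters for your clusters, so reject rounds that lose appreciable BUSCO completeness. Polish the one with the best balance of contiguity and duplication, which need not be the last.

I would provisionally plan around a contig N50 in the low megabases, without counting on whole chromosomes. Keep the large clusters in your chapter.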